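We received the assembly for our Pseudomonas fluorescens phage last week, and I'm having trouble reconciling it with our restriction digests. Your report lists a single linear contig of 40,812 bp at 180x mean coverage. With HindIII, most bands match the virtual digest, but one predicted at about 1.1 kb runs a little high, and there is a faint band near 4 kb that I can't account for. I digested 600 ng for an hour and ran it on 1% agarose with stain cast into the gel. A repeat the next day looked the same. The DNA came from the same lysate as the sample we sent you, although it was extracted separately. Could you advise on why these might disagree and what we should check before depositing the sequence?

The likeliest explanation is that the contig's ends don't match the physical ends of the genome, with a little incomplete digestion accounting for the faint band. Many Pseudomonas phages of this size are T7-like, with direct terminal repeats of roughly 200 bp. Assemblers usually collapse these into one copy and may start the contig at an arbitrary position, so "linear" in the report doesn't establish the true ends.

First, check whether the 1.1 kb fragment lies at a contig end or, by alignment with the closest finished relative, at an expected genome end. If so, a missing repeat copy could explain its size. If it is internal, suspect the precast stain, which can retard bands, especially in heavily loaded lanes. Also check whether adjacent predicted fragments add up to about 4 kb, as expected for a partial digest.

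Next, clean up the DNA and digest 500 ng with 10 to 20 units of HindIII in 50 µl for two to three hours. Heat half at 80°C for 10 minutes and chill it on ice. Run both halves beside uncut DNA on a stain-free gel, then post-stain. If the 1.1 kb band now runs correctly, it was a gel artefact. If the 4 kb band vanishes from both lanes, it was a partial product, whereas loss only after heating indicates annealed cohesive ends. If it persists, it could be the submolar pac fragment of a headful-packaging phage.

Before depositing, map the reads back and look for sharp read-start peaks and a region of doubled coverage. PhageTerm automates this, although it won't work with tagmentation libraries. Confirm fixed ends by run-off Sanger sequencing of the phage DNA, using outward-facing primers outside any repeat. If the 1.1 kb fragment is internal and still runs high, amplify and sequence across it to check for a misassembly. If terminal repeats are confirmed, deposit the genome with both copies annotated.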